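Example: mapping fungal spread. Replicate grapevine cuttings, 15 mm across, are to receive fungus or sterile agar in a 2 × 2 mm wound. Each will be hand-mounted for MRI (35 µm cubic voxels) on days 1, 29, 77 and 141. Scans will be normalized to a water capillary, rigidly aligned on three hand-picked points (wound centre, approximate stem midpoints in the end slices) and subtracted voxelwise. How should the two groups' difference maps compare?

Voxelwise subtraction isolates change only when a voxel holds the same tissue on both dates. Grapevine wood has vessels and rays roughly 50 to 200 µm wide, so a shift of two or three voxels can replace bright tissue with dark. Could three hand-picked points align it that closely? The centre of a healing 2 mm wound and the approximate stem midpoints are probably uncertain by 0.1 to 0.3 mm, or roughly three to nine voxels. The capillary corrects only intensity, and rigid alignment cannot undo growth or shrinkage.

Both groups should therefore show widespread differences, including paired bright and dark edges along vessels, rays, pith and bark, plus real drying and healing at the wound. Each mounting has its own error, so the controls cannot simply be subtracted away. A fungal lesion several millimetres long may still stand out, but its margin and any fine spread will be unreliable.

To compare the groups, register on the whole anatomy, check that distant wood cancels, and measure lesion volume separately in each scan.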